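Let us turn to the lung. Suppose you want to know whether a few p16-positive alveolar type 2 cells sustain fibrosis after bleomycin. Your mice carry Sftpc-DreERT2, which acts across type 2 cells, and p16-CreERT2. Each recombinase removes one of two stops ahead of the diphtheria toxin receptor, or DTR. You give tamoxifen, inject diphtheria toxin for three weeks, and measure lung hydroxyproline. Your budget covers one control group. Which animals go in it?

Choose littermates with Sftpc-DreERT2 and the DTR allele, and give them everything: tamoxifen, toxin and bleomycin.

Many of you wanted to keep the p16 driver instead, since altering that locus could matter. But count the cells. Unintended killing is roughly the size of a population, times the fraction recombined, times the chance of lethal leak. The p16 driver leaves relatively few cells relying on one stop. The Sftpc driver puts a whole lineage in that position. If transcription occasionally slips through, each injection could kill ordinary type 2 cells, and repeated loss of those cells can itself scar a lung. A control without that driver is spared, so useful ablation looks less useful.

The warning comes from sparse observations in liver, and leak remains a hypothesis. Test it by giving your control genotype tamoxifen without bleomycin, with and without the full toxin course, and measuring cell death and collagen. Fluorescence cannot settle this, because tiny amounts of receptor suffice. When you publish, say that the p16 knock-in was unmatched.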